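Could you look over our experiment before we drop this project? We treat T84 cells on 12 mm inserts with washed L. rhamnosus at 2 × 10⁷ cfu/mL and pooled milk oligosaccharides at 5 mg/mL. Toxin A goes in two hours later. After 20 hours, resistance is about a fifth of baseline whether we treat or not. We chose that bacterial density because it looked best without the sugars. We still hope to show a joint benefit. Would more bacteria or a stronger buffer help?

Try about two hundred times fewer bacteria. Around 10⁵ cfu/mL, the pair may protect well even though it fails above 10⁷. Optimizing without sugars can steer you too high. Part of the reason may be that heavy inocula grow dense regardless, removing the advantage the oligosaccharides provide.

Keep your timing and toxin level. Run 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, both with and without sugars. Add sugars-only, untreated and 20% MRS wells, and challenge them all.

Divide each final reading by its baseline to get R, then score protection as 100 × (R_test − R_toxin)/(R_MRS − R_toxin). Your working dose is where the combination beats the two separate scores added together by the widest margin. Verify it with a fresh culture, because the evidence behind 10⁵ is narrow.

Leave the buffer as it is. Effective cultures may finish near pH 5, and neutralizing them could cost you protection. Check viability and include a pH-matched lactic acid control instead. Finally, don't approve any dose on toxin-free resistance, which can stay high despite an excessive inoculum.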